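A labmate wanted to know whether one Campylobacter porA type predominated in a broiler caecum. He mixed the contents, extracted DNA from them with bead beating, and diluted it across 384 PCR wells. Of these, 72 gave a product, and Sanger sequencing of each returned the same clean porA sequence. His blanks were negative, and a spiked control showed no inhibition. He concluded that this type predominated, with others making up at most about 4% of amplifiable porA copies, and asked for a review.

His conclusion is sound. A run of identical types is untrustworthy when it comes from colony picks, since pickable Campylobacter colonies can omit types that are abundant in the caecum and on the plate itself. In that case, one needs deep amplicon sequencing of the sample and a sweep of all growth. His 72 sequences, however, came from DNA extracted straight from mixed contents and distributed by dilution. Nothing had to grow or form a separate colony to be counted, so the standard analysis can proceed.

1. Check the controls. Negative blanks argue against contamination, and the spike gives no sign that inhibition suppressed products.

2. Check template occupancy. With 72 of 384 wells positive, the Poisson mean is −ln(1 − 72/384), about 0.21 copies per well. Roughly nine in ten positive wells therefore began with one molecule.

3. Count the observations. Every positive well gave a clean trace, so no mixed or unreadable products were dropped. Counting one molecule per positive well gives n = 72, which is slightly conservative.

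4. Calculate the limit. Other types with a combined frequency p would all be missed with probability (1 − p)^72. Setting that equal to 0.05 gives p = 1 − 0.05^(1/72), or about 4.1%.

5. Consider what could remain unseen. A type at 20% would escape about once in ten million attempts, whereas one at 1% would escape about half the time. Predominance is well supported, although rare types remain possible.

6. Report the result with its scope: "All 72 positive reactions gave one porA type. Other types together represent at most about 4.1% of amplifiable copies in this sample, with 95% confidence."

As with any PCR typing, the statement covers templates that the primers recognise, and one porA type may include several strains. His wording already fits those limits, and he can submit it without further experiments.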